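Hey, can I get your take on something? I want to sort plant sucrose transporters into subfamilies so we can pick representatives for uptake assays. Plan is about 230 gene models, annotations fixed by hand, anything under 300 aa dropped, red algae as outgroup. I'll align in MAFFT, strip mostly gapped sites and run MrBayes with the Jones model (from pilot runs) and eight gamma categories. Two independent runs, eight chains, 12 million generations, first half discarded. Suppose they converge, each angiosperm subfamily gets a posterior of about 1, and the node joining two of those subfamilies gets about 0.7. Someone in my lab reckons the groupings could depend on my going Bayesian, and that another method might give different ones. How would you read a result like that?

Let's start with what a posterior responds to. It tells us how strongly the patterns of shared amino acids favour a split, given our alignment, model and priors. Maximum likelihood reads the same patterns through essentially the same likelihood. With several hundred alignable positions in these transporters, well-separated subfamilies should be supported by many substitutions, leaving the priors little influence.

If there were no distinct subfamilies, we would expect short internal branches, sequences moving between groups across sampled trees, and mostly middling support. Posteriors can be overconfident, and occasionally a very short branch gets a value near 1. But for that to explain our result, it would have to happen for every subfamily, each containing sequences from multiple species. That is unlikely.

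Could something other than ancestry give the same signal? Faulty gene models and fragments can distort placements, but we have corrected the annotations and removed short sequences. The distant red algal outgroup could attract a fast-evolving lineage, and the Jones model could miss some compositional bias. Those effects could plausibly move the root or a short, deep branch. To change our choices, though, they would have to shuffle members between subfamilies, overpowering the much stronger similarity within each.

The 0.7 node is where your colleague has a point. About 30 percent of the sampled trees lack that grouping, and another method or model might well resolve it differently. It concerns how two subfamilies are related, however, and both stay intact whichever way it falls.

So we can read the subfamilies as robust and leave that sister relationship unresolved. A quick maximum likelihood run should recover the same groups, probably with somewhat lower bootstrap values, but the assays needn't wait for it. We should pick full-length representatives from each subfamily, covering its main branches, and sample the two weakly joined subfamilies separately.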